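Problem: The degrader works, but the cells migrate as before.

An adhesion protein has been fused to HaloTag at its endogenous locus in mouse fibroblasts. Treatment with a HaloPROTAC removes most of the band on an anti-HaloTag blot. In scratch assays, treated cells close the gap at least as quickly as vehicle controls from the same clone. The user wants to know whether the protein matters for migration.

Measure the protein against unedited parental cells, using an antibody to a native epitope or targeted mass spectrometry. A knock-in can change abundance before any degrader is added, so a large drop may only remove a surplus. Anti-HaloTag cannot expose this, as it detects nothing in the parent.

Include parent and independent clones, each with vehicle and degrader, in at least three biological replicates, and repeat the scratch assay on all of them. Make sure the degrader does not affect the parent. From normalised signals, work out B (vehicle clone / vehicle parent), r (treated clone / vehicle clone) and the proportion of wild type remaining, W = B × r, each with its uncertainty.

- If B is about one, keep the original comparison.
- If B is high and treatment eases a migration defect in the clones, suspect overexpression.
- If W is about one, the cells were never short of protein. Degrade it further or delete the gene conditionally.
- If W is low and migration matches the parent, report tolerance of that level. The remainder may still be doing the job.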